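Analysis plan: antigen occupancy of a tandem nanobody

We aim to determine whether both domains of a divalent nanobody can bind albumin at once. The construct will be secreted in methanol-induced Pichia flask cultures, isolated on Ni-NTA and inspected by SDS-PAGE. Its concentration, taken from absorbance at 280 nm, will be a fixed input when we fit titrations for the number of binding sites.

A hasty fit could undercount sites, because yellow pigment can accompany a gel-pure Pichia nanobody and may inflate its apparent concentration. The color resists imidazole and, in working experience, concentrated salt and Triton X-100. We will therefore wash the resin-bound protein with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 of buffer alone, which clears the pigment without noticeably lowering yield. Detergent carryover is unknown and will be measured if the titration is sensitive to it. Only eluates that bind albumin and lack absorbance at 350–500 nm will enter the fit.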